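Dear student,

A citrus breeder would naturally assume that a shoot whose stem tests positive for greening bacteria is susceptible. Yet shoots grafted onto infected roots can have positive stems while their leaves stay negative and their wood transmits nothing. Probably bacteria keep arriving from below, and PCR counts dead ones too.

Likewise, when genes in artificial vesicles need their own enzyme's product to replicate, copying seems to prove activity. But inactive genes multiply beside active neighbours, probably on leaked product. Both signals are real, and both get credited to the wrong place. Now for your plan.

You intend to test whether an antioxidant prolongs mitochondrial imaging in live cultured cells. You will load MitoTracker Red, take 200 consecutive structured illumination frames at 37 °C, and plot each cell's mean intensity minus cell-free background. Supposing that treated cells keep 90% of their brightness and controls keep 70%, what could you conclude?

Only that treated cells stay brighter. You too would be crediting one place with a signal that can survive a move to another. Your cell outline, like the stem test, accepts material regardless of how it got there. Illumination damages mitochondria, and this dye escapes into the endoplasmic reticulum, still fluorescing. Whole-cell intensity therefore overstates useful signal, can rise at first, and might favour the leakier condition.

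Before recommending the antioxidant, threshold the mitochondria afresh in every frame, checking that the masks exclude reticulum. Plot their background-subtracted intensity, relative to frame one, beside your whole-cell curve, and compare frames to 20% loss. Then score two things separately: the ratio of signal outside the mitochondria to that inside, and the frames taken to swell to 125% of starting width.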